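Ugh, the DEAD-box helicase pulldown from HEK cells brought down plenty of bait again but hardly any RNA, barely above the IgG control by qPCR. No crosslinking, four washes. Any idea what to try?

Most likely the helicase is letting go during lysis and washing. DEAD-box proteins generally grip RNA when ATP is bound and release it after hydrolysis, so native pulldowns often recover little.

I'd crosslink next time, using 254 nm UV at 150–400 mJ/cm² on PBS-rinsed cells, on ice with the lid off. Alongside, try a native sample with 1 mM AMP-PNP and 2–3 mM MgCl₂ in the lysis and wash buffers. Use RNase inhibitor, omit EDTA, and do three quick, cold washes at 100–150 mM salt. Some family members clamp better with ADP-beryllium fluoride.

Save RNA from the input and unbound fractions, and add a spike-in before extracting the beads. Degraded unbound RNA points to RNases, so cut binding to an hour or two. Poor spike recovery points to extraction, so add glycogen carrier. Digest crosslinked samples with proteinase K first, or you'll lose the RNA with the protein.

If UV gives little, which can happen because these proteins mainly contact the backbone, try 0.1% formaldehyde for ten minutes, quenching with glycine and reversing with heat before extraction. A hydrolysis-deficient Walker B mutant is another good trap, though keep expression brief because it can be toxic.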